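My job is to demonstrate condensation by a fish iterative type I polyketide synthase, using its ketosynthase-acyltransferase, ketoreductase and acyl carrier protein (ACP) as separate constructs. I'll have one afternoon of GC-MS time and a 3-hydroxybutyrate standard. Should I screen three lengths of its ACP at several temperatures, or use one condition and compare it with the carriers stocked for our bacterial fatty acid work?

All three lengths would have something in common: each is a piece cut away from a larger molecule. Simplifying a molecule can remove whatever makes the remaining piece effective. I'm reminded of a variant of the blood protein antitrypsin, in which a fucose sugar favours binding to a protease. Trim the tips off the sugar chain and the advantage vanishes with the fucose still there, probably because it worked by positioning those tips.

What I'm cutting away is the ACP's connection to its ketosynthase. If productive contact depends on that, my whole screen could be blank, and I might take the consistency as proof of a dead enzyme. The explanation is unproven, but a bird synthase's excised ACP does load normally without giving product, despite changes in boundaries and conditions. Its ketosynthase nevertheless works with the naturally free-standing *E. coli* carrier. I can only suspect the same of a fish.

I'll take the second route, with *E. coli* holo-ACP beside the fish ACP. Both go in at 100 µM holo-protein, with 5 µM of each enzyme, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH, for three hours at room temperature. I'll verify carrier loading and ketosynthase priming by mass spectrometry, and include cerulenin controls. If neither carrier yields product, I'll question the ketosynthase fragment as well and move to the full-length enzyme.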